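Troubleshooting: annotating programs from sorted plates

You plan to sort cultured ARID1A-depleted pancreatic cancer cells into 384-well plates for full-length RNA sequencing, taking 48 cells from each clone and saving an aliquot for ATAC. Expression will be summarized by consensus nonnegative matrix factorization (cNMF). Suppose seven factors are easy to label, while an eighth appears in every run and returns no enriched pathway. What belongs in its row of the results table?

**What to know:** Deleting that row risks losing biology. In these cells, a recurrent, weakly coexpressed factor captures nonrandom differences and tracks clonal ATAC peak entropy. Its high-usage cells are less alike than those of coherent programs, so a state label is also unsafe.

**Action:** Scale each cell's usages to total one. Select each factor's top 20 genes and top 5% of usage-positive cells. Over 200 draws of up to 100 cells, calculate median cell-cell and gene-gene Pearson correlations.

Then build the essential comparison. Shuffle 1,500 variable genes plus the factor's top 50 independently across cells, refit eight factors and score them identically. Do this 30 times. Look for cell similarity below the null, using a two-sided, +1-corrected empirical P value.

Whether technical factors also pass is unsettled, so correlate median clone usage with entropy from the saved aliquots, allowing for mean accessibility and depth.

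**Resolution:** Expect low similarity and usage that rises with entropy. With those results, enter factor eight as biological variation without an assigned cell state.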